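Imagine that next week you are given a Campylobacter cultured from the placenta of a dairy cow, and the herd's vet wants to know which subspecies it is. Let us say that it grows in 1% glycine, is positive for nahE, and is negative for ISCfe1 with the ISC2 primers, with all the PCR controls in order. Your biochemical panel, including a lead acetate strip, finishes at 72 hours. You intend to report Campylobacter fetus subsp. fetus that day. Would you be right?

You would, and I want you to see why by thinking about when three days is too soon.

That happens when you are dividing subsp. venerealis into its biovars. Some intermedius isolates show no hydrogen sulfide in cysteine medium at 72 hours, so they pass for biovar venerealis. If your isolate carried both nahE and ISCfe1, you would therefore keep a white strip going to the fifth day, by which time most of the latecomers have declared themselves. Alongside it, for all five days, you would have sterile medium and a biovar venerealis strain, both of which must stay white, and a known sulfide-producing intermedius, which must go black. If they misbehaved, you would examine your reagents and culture purity. If they behaved, a black test strip would mean intermedius. A white one would send you to L-cysteine transporter PCR, where you would call 310 base pairs venerealis, and at 714 you would favour intermedius and state both results.

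Now look at what you actually have. The nahE result says C. fetus. The absence of ISCfe1 says subsp. fetus. Growth in glycine agrees, although you would never rest on that alone, since some subsp. venerealis isolates tolerate it too.

Notice also which primers were used. With the older 2007 pair, I would ask you to repeat the negative using ISC2. Computer predictions suggest that the older pair overlooks roughly one subsp. venerealis strain in five, though that gap may not appear at the bench. You have used ISC2 already.

So where does hydrogen sulfide enter into your identification? It never does. Subsp. fetus usually blackens the strip, but whether yours does so early, late or not at all, the name is the same. Finish the panel at 72 hours and tell the vet that it is C. fetus subsp. fetus.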